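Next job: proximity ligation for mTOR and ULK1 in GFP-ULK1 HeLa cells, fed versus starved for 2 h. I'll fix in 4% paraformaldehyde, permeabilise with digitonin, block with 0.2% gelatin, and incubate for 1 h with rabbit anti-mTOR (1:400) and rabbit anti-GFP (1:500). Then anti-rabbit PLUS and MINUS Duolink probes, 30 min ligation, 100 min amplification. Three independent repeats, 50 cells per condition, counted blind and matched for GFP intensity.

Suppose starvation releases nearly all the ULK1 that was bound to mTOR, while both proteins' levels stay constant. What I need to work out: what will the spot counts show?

A spot forms wherever a PLUS and a MINUS probe sit close enough to template a DNA circle. Both of my primaries are rabbit, and both probes recognise rabbit IgG, so the probes cannot tell the targets apart. A single primary can bind several secondaries, including one of each kind. Lone mTOR and lone GFP-ULK1 will therefore each produce spots without any interaction.

The signal will mainly follow the amount of accessible antigen, which stays essentially constant. True complexes are probably a small share of the total, and their components will still generate spots after separating. Blinding and matching GFP intensity cannot correct this.

I need to switch to mouse anti-GFP with anti-mouse and anti-rabbit probes, or conjugate the two oligonucleotides directly to the primaries, and include each primary alone as a control.

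As currently planned, fed and starved cells will both show abundant spots, possibly too dense to resolve, with little or no decrease on starvation despite the near-complete release of ULK1.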